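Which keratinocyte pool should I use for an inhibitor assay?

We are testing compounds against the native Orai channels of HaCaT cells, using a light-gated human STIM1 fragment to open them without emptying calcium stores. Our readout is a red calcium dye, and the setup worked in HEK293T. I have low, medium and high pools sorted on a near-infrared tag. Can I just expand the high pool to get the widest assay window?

Keep all three until you have compared them. When a STIM1 actuator depends on endogenous channels, the highest expression can give the smallest signal, even if almost all HEK293T cells respond. This is documented in just one β-cell line, so HaCaT needs its own check.

Image single cells from each pool without compounds, counting nonresponders and barely tagged cells. Record an unstimulated F0, then compute (F − F0)/F0 near 100 seconds of illumination. Plot this against tag intensity, look for a decline or a hump, and use a two-sided correlation test. Check whether resting fluorescence also climbs with the tag, which would compress your normalized window and could indicate dark activity.

Expand whichever pool combines a strong response with a quiet baseline, even if it is the low one.

For someone who only wants calcium entry, a downward slope can be remedied by co-expressing species-matched Orai, which makes expression level largely irrelevant. In your assay, that would change the very channels you are testing, so titrate the actuator instead.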